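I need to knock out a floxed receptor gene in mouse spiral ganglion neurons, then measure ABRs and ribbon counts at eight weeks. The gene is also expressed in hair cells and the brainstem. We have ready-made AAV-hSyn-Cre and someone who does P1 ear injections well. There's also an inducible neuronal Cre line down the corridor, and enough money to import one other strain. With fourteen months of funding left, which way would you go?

I'd pilot the AAV now, but commit only if it spares hair cells, which hSyn does not guarantee. In neonatal gerbils, AAV-PHP.S with hSyn can label most inner hair cells. Your capsid in mice may differ, but even weak activity can make enough Cre to delete the receptor there, confounding both ABRs and ribbon counts. Neonatal injections can also reach the brain and opposite ear.

The virus needs no extra crosses, whereas importing a strain and breeding to homozygous floxed animals could take nine months or more. Inject Ai14 reporter pups with about 1 µl of neat, 1:10 or 1:100 stock. At three to four weeks, score neurons, hair cells and brainstem, then confirm the best dose at eight weeks. Use whole mounts or roughly 220 µm sections perpendicular to the modiolus, since thin mid-modiolar sections catch too few hair cells.

If you get high neuronal recombination with little elsewhere, compare floxed and wild-type littermates given the same Cre dose, which controls for surgery and Cre toxicity. Plan on roughly ten per group, verify receptor loss with a probe against the deleted exon, and measure wave I amplitude alongside thresholds and ribbons.

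Start crossing the neighbouring line now, as you may well need it. It is better if it spares hair cells and the virus doesn't, or if you need deletion after development, but a broad neuronal driver will also hit brainstem.

Spend the import money on the reporter if none is available locally. Otherwise consider Bhlhe22-Cre, which spares hair cells but acts embryonically and has central expression. Commit by month three.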